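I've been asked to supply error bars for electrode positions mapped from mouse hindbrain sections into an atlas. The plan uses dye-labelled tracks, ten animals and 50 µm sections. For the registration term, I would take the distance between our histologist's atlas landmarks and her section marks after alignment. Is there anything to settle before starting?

I'd be entering the discrepancy from a whole procedure as the error of one stage. Bulk figures mislead most when the named component is a small part of them. DNA yield from freshly harvested Eimeria parasites is like that: very little of it may be the parasite's, probably because host and bacterial DNA comes along.

My contaminant is the histologist's own inaccuracy, which can be several times the algorithm's. Inflated bars could make well-localised electrodes look unassignable, and repeat marking would leave her consistent errors hidden.

So I'll first make an artificial stack from the atlas, with our cutting angle, realistic warps and saved transforms. She'll mark about 20 landmarks blind, and I'll register it without retuning. Annotator, algorithm and combined errors will get separate entries, with the simulated algorithm figure flagged as optimistic.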